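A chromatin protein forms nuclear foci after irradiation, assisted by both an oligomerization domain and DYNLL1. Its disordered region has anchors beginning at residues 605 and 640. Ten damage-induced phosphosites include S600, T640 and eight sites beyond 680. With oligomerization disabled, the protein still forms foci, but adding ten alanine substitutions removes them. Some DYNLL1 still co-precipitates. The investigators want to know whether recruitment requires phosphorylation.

Each alanine removes a phosphate acceptor and changes a side chain. Lost foci implicate the first effect only if the second is harmless.

DYNLL1 holds roughly eight residues, so for an anchor beginning at position a, contacts can reach a − 5. S600 therefore belongs to the first predicted binding site, just as T640 belongs to the second. Tandem sites reinforce each other, so weakening both compounds the loss. With oligomerization gone, binding can become insufficient for foci while remaining detectable on a blot.

The design follows from this. Preserve at least a − 5 through a + 2, plus a small downstream margin, and mutate only the eight outside sites. Make S600A, T640A and the double separately to expose individual and cumulative effects. Compare binding and foci against parent and anchor-disabled proteins, all with oligomerization disabled.

Direct weakening is an inference that needs checking. Binding that is unchanged by irradiation favours it, and weaker binding by a mutant fragment than by wild type, with both unphosphorylated, demonstrates it. If the eight-site mutant forms foci, only those eight are cleared.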